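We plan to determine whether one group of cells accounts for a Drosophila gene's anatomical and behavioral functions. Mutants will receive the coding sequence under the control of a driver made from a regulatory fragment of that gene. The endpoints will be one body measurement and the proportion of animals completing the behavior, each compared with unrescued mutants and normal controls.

The first comparison, made separately for each endpoint, will be between otherwise normal driver-only animals and siblings lacking the driver. Such constructs can conceal rescue of one trait: those containing the Lgr3 enhancer R18A01 disturb glue spreading unaided, although puparium shape is unaffected. How many other enhancers behave this way is unknown.

If carriers are normal, any rescue shortfall will prompt tests of coverage, dose and timing. If they are impaired, we will first redo the rescue without that construct, using an unrelated, overlapping driver that is harmless alone.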